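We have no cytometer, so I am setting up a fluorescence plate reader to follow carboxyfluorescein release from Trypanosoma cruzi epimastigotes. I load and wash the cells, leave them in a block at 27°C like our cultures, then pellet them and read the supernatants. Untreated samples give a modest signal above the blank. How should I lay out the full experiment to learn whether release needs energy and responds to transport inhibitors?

Add a second block at 37°C and make that your detection condition, leaving 27°C to represent the insect host. At growth temperature, inhibited and untreated epimastigotes can look nearly alike, probably because export is slow. Reading supernatants will not remove that problem.

In each block, compare vehicle with about 7.5 mM probenecid, 600 µM indomethacin and 200 µM MK-571 in RPMI. Test energy dependence with a 60-minute pretreatment in 40 mM azide, keeping those samples and their controls in glucose-free PBS.

Give equal cell numbers 5 µM carboxyfluorescein diacetate for 30 minutes, then wash into prewarmed medium, with transport inhibitors present at both stages. Collect supernatants immediately and after 30 minutes. Release is the later reading minus the earlier, and fractional inhibition is 1 − (treated release ÷ matched control release).

Use phenol-red-free medium and drug blanks, and compare loading in reserved cells. Check viability in all warm samples, because leakage mimics export. The benefit of warming may vary by strain, which your two blocks will show.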